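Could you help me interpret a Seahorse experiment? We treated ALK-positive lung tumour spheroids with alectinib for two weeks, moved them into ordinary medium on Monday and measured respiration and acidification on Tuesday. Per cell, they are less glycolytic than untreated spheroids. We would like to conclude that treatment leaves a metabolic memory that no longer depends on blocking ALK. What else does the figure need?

The figure needs evidence that ALK was working on Tuesday. ALK can still be suppressed a day after alectinib leaves the medium, and continuing inhibition could itself lower glycolysis.

1. Prepare extra spheroids with identical transfers and rinses. Lyse some at the start and end of the flux run, and others 0, 1, 3, 7 and 15 days after removal. Evidence on recovery is sparse, so you need the timing in your own spheroids.
2. Blot for phosphorylated and total ALK and call their ratio r. Calculate (r_washed − r_maintained)/(r_untreated − r_maintained), where maintained spheroids never leave alectinib. Values near one indicate recovery. Do not rely on phospho-AKT, which EGFR/HER3 can restore independently.
3. At the earliest recovery, measure flux alongside untreated, maintained and freshly washed spheroids. Include recovered spheroids with alectinib added back.
4. Retest drug tolerance then, because it reverses during a break.

Low glycolysis despite active ALK would support a memory. If it disappears together with tolerance, the cause remains unresolved. For now, describe lower glycolysis after one day in inhibitor-free medium, and note that ALK suppression may persist.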